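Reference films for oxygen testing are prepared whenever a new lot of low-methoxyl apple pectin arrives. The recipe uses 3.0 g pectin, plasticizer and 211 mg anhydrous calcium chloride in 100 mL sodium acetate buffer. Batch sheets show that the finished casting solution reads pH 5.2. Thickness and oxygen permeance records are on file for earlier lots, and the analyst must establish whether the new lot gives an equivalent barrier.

1. Review the final pH. In unbuffered pectin, calcium chloride can lower it to about 3.5, where half the carboxyl groups are protonated and poorly available for calcium bridging. Equimolar propionate or acetate is preferable in that case. This buffered solution finishes at 5.2, with about 98% ionized, so the concern does not apply.
2. Keep the specified chloride. There is no acidification to correct, and an unchanged recipe keeps the lots comparable.
3. Dissolve the pectin in 75 mL buffer at 80 °C and add plasticizer. Add the salt slowly in the remaining 25 mL, stirring hard to prevent lumps.
4. Stir for 30 minutes at 75 °C, cool, and confirm the pH, since lots can vary in acidity.
5. Cast, dry at 40 °C for 18 hours, and test replicates under the archived conditions. Compare permeance times thickness so that thicker films gain no advantage.

Reports on salt effects are mixed, and pH is only their likely cause. Check any proposed recipe revision separately against an equimolar chloride batch.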